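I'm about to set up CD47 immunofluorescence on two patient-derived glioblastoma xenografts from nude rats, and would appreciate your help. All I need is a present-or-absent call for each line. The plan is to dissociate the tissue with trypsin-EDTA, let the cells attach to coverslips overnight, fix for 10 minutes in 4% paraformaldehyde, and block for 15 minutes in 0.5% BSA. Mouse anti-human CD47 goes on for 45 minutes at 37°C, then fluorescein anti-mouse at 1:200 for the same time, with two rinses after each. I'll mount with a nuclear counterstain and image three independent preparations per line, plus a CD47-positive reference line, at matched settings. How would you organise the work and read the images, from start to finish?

The first timescale I'd compare is digestion against recovery. Trypsin could clip some surface CD47, but minutes of exposure are followed by roughly 16 hours for replacement. A false negative would require almost complete loss with almost no recovery, which is unlikely.

The secondary could also stick directly to fixed cells. At 1:200 it is probably around 5 to 10 µg/mL, against 5 mg/mL BSA, a blocking excess of roughly 500-fold or more. If each rinse leaves a twentieth behind, two dilute free antibody about 400-fold. Background would need to rival clear membrane staining to change your call, and a faint haze is much likelier. Rat macrophages carrying Fc receptors or host IgG might stain, but should be scattered cells.

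I'd process each preparation alongside the reference line, including a secondary-only coverslip for each line. Keep trypsinisation brief, neutralise it, and check attachment the next morning. Fix, rinse, block and stain as planned in a humid chamber, without detergent, using a clone against the extracellular domain. Protect the fluorescein from light and mount in antifade.

Set exposure so the reference is bright but unsaturated, then hold it constant. Choose fields in the nuclear channel and score intact tumour cells, using their larger, irregular nuclei as a guide.

Your plan should give the call you need. Score a line present when membrane staining clearly exceeds its secondary-only control across the preparations, and absent, meaning undetectable, when it matches that control while the reference stains. Since glioblastomas commonly express CD47, I'd expect both to be positive.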